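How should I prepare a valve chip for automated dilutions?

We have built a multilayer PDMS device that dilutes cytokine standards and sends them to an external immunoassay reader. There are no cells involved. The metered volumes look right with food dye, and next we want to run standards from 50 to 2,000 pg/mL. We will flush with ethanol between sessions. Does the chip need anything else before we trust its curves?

**Best answer:** Yes, its walls can deplete your standards. In a fume hood, fill and drain the bonded flow channels with 0.5 wt% Lipidure-CM5206, an MPC polymer, in 1:9 (v/v) ethanol/chloroform. Dry to constant mass.

Don't substitute pure ethanol, which can leave adsorption essentially unchanged. Chloroform swells PDMS and probably locks the polymer in, giving blocking that withstands ethanol flushes and heat sterilisation.

Try brief contact on a spare first, checking that the valves still work. Support comes only from albumin, so compare inlet and outlet cytokine concentrations yourself.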